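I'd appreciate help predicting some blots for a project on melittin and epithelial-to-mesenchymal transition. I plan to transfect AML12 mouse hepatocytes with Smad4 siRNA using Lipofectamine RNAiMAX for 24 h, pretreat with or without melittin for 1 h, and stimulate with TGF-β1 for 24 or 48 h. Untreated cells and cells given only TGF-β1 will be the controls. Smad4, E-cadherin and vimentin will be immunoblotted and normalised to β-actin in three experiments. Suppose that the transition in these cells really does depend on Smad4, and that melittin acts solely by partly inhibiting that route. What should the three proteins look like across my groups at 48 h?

Your controls are untransfected, so any effect of the lipid or of siRNA in general is folded into the knockdown. To change the predicted pattern, however, transfection itself would have to substantially deplete Smad4 or block the TGF-β1 response. That is unlikely at ordinary RNAiMAX doses, whereas a working siRNA typically removes roughly 70–90% of its target. A non-targeting siRNA would document this, and knockdown should last through your 72 hours.

Untreated cells should show normal Smad4, high E-cadherin and low vimentin. TGF-β1 alone should lower E-cadherin and raise vimentin, with Smad4 unchanged or modestly increased. With siRNA plus TGF-β1, Smad4 should be faint, E-cadherin largely preserved and vimentin much less induced. Adding melittin should leave Smad4 faint and give little further rescue, or a modest amount if residual Smad4 still signals.

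If you include melittin plus TGF-β1 without siRNA, expect intermediate E-cadherin and vimentin. Smad4 need not fall there, since melittin could inhibit the pathway without changing its abundance.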